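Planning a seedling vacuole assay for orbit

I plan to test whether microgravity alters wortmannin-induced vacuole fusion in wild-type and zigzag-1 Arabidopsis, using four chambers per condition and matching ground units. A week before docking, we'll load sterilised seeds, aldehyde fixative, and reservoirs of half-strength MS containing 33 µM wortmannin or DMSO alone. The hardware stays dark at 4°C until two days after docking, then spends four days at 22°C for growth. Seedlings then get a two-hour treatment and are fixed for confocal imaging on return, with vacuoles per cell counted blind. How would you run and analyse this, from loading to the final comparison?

The drug waits nine days at 4°C and four at 22°C, which matters because nucleophiles open wortmannin's furan ring. However, its notoriously short life applies to warm, neutral, amine-rich culture media. Half-strength MS near pH 5.7 has little organic amine, and its ammonium is almost entirely protonated. Some loss is likely, but abolishing fusion from 33 µM would probably require losing most of the dose. Matched ground reservoirs age equally, so partial loss should not mimic a microgravity effect.

The plan should therefore work. Load medium at pH 5.7 with matched DMSO, seal the fixative separately, and give the seeds a germination-promoting light exposure before dark stowage. Include aged and fresh drug in the hardware rehearsal. Run ground units from the same batches, reproducing flight temperatures, injection times and fixed storage.

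Count vacuoles in confocal stacks from the same cell type and root zone, treating chambers as the replicates. Fit a negative binomial mixed model with genotype, drug, flight and their interactions, nesting seedlings within chambers. Expect wortmannin to reduce counts markedly in ground zigzag-1 and little in wild type. The final comparison is the mutant's treated-to-DMSO ratio in flight versus on the ground, with a flight ratio nearer one indicating weaker induced fusion.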